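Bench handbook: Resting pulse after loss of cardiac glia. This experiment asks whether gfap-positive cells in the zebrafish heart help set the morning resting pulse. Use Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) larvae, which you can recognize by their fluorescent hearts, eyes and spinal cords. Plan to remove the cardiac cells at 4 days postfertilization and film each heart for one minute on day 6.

1. Inject light-protected 10 mM metronidazole into the caudal vein, giving controls DMSO. A bath would also expose nitroreductase-bearing cells throughout the central nervous system. Injection ablates the cardiac cells without detectable retinal loss.
2. Measure mCherry in every larva, keeping those with dimmer hearts and unchanged retinas relative to controls. This matters because retinal sparing rests on limited fluorescence readings from possibly preselected fish.
3. Laser-ablate the cardiac cells in separate larvae on day 5, targeting gfap-negative heart sites in controls. This removes drug effects from the comparison.
4. Film on day 6. Expect faster pulses after both ablations, and attribute that shared rise to the cardiac cells.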